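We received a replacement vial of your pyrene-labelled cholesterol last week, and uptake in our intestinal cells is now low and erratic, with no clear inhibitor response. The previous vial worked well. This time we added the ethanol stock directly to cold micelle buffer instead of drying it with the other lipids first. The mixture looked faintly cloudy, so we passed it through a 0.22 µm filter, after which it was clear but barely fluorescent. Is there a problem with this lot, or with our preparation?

The preparation is much the likelier cause. Pyrene-labelled cholesterol is very poorly soluble in water, so adding the ethanol stock to cold buffer probably precipitated it before it could enter the micelles. That explains the cloudiness, and the filter would then have removed most of the probe, leaving too little for reproducible uptake or a visible inhibitor response. Please discard that mixture.

Bring the stock to room temperature and check that it is fully dissolved. Combine it with the other lipids in glass, at the amounts that worked before, and dry under nitrogen to a thin film. Add bile salt buffer at 37°C, vortex, and mix warm for 30 to 60 minutes, with brief bath sonication if needed. Keep the bile salt at your established concentration, including in any final dilution, because diluting below its micellar range can precipitate the probe again. Protect the mixture from light and use it warm the same day. It should be clear without filtering.

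If you need to filter for sterility, filter the buffer beforehand, since membranes can also bind the probe. To check recovery, dilute samples taken before and after any filtration at least 20-fold in ethanol and compare their fluorescence. Reading in ethanol matters because aggregated pyrene emits at longer wavelengths, which can mislead you in buffer.

To check the lot itself, dilute the new stock to about 1 µM in ethanol and read with excitation near 340 nm and emission around 375 to 400 nm, alongside the old stock if any remains. Similar readings would point firmly to the preparation. Then run a small uptake test with vehicle and your usual inhibitor before committing a full experiment.

If the stock is unexpectedly dim, will not dissolve, or still performs poorly with your original method, please send us both lot numbers, the storage details and those readings so that we can investigate the vial.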